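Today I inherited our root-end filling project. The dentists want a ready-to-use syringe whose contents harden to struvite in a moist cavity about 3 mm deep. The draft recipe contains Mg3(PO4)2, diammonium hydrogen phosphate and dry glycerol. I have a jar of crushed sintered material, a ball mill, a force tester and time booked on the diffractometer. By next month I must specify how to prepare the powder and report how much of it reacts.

The phases in my diffraction patterns will record how much water arrived as the glycerol left. Struvite takes six crystal waters, while dittmarite manages with one. Fine grains probably narrow the pores and harden the surface early, leaving the interior short of water.

So my instinct to mill thoroughly is wrong here. I could lose nearly all the struvite and gain no conversion, and I cannot count on a tiny cavity to save me. The bulk of my powder must stay coarse.

First, I will sieve the crushed material below 355 µm and dry-mill it for about an hour, aiming for 13 µm by laser diffraction in isopropanol. I have no grounds for assuming that coarser still is better.

Second, I need the paste to inject and hold together. Fines alone may make it harder to push, but a minority should pack between the large grains and free some liquid. I will wet-mill a separate portion in ethanol to 3–4 µm, dry it, and substitute it for none, an eighth and a quarter of the Mg3(PO4)2.

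Third, I will fix the salt at 20% of powder mass and the loading at 2.95 g/mL. I will record plateau force through the dental tip, since an emptied syringe tells me little, and watch for washout in water.

Fourth, I will set triplicates in cavity-sized moulds under water at 37 °C and run Rietveld refinements on days three and seven.

Fifth, I will correct for bound water by dividing weight fractions by molar masses: 245.4 for struvite, 155.3 for dittmarite, 174.3 for newberyite and 262.9 for starting powder. The first three results sum to P, and the last is R. Conversion is P/(P + 3R), ignoring amorphous material.

Finally, I will specify the fewest fines the dentists can work with, then repeat the force and phase measurements on stored syringes. This guidance has a thin basis, so my own moulds must confirm it.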